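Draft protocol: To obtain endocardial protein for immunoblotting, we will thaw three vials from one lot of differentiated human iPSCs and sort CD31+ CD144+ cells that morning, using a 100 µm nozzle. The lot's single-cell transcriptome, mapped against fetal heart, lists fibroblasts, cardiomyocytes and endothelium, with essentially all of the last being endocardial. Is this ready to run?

Comments: A broad gate is being used to obtain one subtype. That misleads whenever another subtype is there to pass through it and lend its properties to the sample. In iPSC cultures, vascular endothelium commonly does so. It is then removed by collecting LEPR+ CLDN5− cells, rather than NPR3+ cells, which would omit valve endothelium.

Here, however, independent identification shows essentially no vascular endothelium in this very lot, and sorting at thaw leaves no time for any to develop. Your gate only has to reject fibroblasts and cardiomyocytes, so go ahead.

1. Thaw and wash the cells.
2. Stain for viability, CD31 and CD144.
3. Gate live singlets and collect all double-positive cells.
4. Lyse them as your endocardial sample.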